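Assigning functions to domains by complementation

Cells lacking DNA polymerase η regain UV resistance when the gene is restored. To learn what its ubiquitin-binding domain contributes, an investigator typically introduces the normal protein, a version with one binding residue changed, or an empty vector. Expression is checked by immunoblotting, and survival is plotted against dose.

Always remove the function in two ways. A Polη UBZ point mutant can be scarce on chromatin and rescue far less than a nuclear-targeted truncation lacking the domain, thereby exaggerating the need for ubiquitin binding. Include both, and measure chromatin association by fractionation before and after UV. If that pattern appears, judge the domain by comparing the truncation with a full-length mutant lacking the same PCNA-binding motif. Repeat with all three such motifs disabled to uncover redundancy. The answer is approximate, since truncation also removes regulatory sites.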